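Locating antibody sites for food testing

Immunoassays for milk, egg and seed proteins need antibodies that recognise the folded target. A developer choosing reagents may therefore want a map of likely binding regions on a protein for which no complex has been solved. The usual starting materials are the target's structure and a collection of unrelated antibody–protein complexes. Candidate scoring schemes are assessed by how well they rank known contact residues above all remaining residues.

Begin by dividing each training antigen into contacts, within 4 Å of antibody, and everything else. Leave buried residues in the second group. After adding pseudocounts, assign each amino acid the logarithm of its contact frequency divided by its frequency in that group. Map the target by summing these values within a Cα radius k, initially 22 Å, with weight 1 − 0.8d/k at distance d.

Matching the groups for accessibility looks fairer, but weakens this ranking. Epitopes differ far more from cores than from other surfaces, and modelling exposure separately does not fully replace the lost contrast.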